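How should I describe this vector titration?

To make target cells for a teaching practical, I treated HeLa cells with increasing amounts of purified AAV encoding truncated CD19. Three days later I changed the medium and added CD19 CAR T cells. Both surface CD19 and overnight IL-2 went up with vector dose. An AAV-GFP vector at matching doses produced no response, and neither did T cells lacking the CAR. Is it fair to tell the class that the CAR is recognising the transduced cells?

Yes, it is. You would have to consider direct stimulation by particles if they displayed the CAR's antigen, as happens with viral envelope proteins. AAV, however, is a bare protein capsid, and yours carries the CD19 gene without displaying CD19 protein. The antigen appears when a cell expresses that gene, so there is no need for a particle-only control. Plot IL-2 and surface CD19 against vector dose, show your two negative controls beside them, and describe the result as antigen-specific recognition of the transduced HeLa cells.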